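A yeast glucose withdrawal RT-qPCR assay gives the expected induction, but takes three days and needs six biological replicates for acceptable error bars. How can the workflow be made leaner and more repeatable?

Start by standardising the withdrawal and harvest, the likeliest source of scatter, since yeast responds to glucose loss within minutes.

First, use your existing data to locate the noise. If qPCR wells differ by more than about 0.3 cycles, fix the pipetting. Otherwise, extract one culture three times. Agreement implicates the cultures or shift, while disagreement implicates extraction or reverse transcription.

- Inoculate dilute overnight cultures to reach OD600 0.4 to 0.6 in the morning, removing the regrowth step.
- Replace centrifuge washes with rapid filtration into prewarmed medium, staggering cultures so timing is identical.
- Sample where induction plateaus, and quench immediately in cold methanol or by filtering and freezing.
- Pair each sample with its own glucose-fed control, and calculate statistics on delta Ct values.
- Normalise to two validated references, such as TAF10 and UBC6, because ACT1 can shift with starvation.
- Extract in one batch with DNase treatment, then run one-step RT-qPCR in duplicate, retaining no-RT controls.

That should fit into one working day after the overnight culture. For many targets, a single cDNA batch is cheaper than one-step reactions.

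Run the new version once with six replicates. Halving the standard deviation would let three give tighter standard errors than you have now. If the uninduced signal is near the detection limit, add more template before cutting replicates.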